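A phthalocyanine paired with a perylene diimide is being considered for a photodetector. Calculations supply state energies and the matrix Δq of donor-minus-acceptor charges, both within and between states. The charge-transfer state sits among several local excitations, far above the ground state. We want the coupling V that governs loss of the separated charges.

Rotating two states to diagonalize Δq gives

|V| = |ΔE Δq₁₂| / √[(Δq₁₁ − Δq₂₂)² + 4Δq₁₂²].

Admixed local excitations add δ to Δq₁₂, shifting V by roughly ΔE·δ/|Δq₁₁ − Δq₂₂|. Large gaps therefore amplify contamination. Even fairly pure states can give recombination couplings inflated 30- to 100-fold, while separation shifts within about threefold.

Instead, diagonalize Δq over the ground and all low-lying states. Transform the Hamiltonian accordingly and rediagonalize within the neutral (near 0) and charge-transfer (near ±2) blocks. Interblock elements give V. Published findings vary, so compare both treatments, adding states until V converges.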